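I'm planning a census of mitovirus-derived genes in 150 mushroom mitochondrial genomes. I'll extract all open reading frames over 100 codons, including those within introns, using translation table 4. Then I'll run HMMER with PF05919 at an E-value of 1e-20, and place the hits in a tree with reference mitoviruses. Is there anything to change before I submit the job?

The classic slip is using the wrong genetic code, and table 4 has you covered.

What I notice is that neither stage offers a candidate any identity except "virus". A search model built from mixed families will retrieve both, and a tree with references from just one will put everything beside that one, appearing to confirm the search.

PF05919 is named for mitovirus RNA-dependent RNA polymerase (RdRp), but its source alignment has included reverse transcriptase (RT) relatives. The same goes for PF00680. Group II introns in your mitochondria can encode exactly those relatives, so your census risks running high, with intron proteins posing as a new mitovirus clade.

Even 1e-20 doesn't make a hit viral. Add a stage in which you build a tree of the sequences behind your copy of the profile and label its groups from characterised members. If it holds both RdRps and RTs, turn each group into its own profile. Search your hits with both, keep those with a higher RdRp bit score, and list close calls as unresolved. Drop anything that PalmScan calls RT-like, and ask for two further supports, such as an RdRp core and a BLASTP bit score above 50 against a known RdRp. Finally, put known RTs in your candidate tree so that any stragglers can group with them.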